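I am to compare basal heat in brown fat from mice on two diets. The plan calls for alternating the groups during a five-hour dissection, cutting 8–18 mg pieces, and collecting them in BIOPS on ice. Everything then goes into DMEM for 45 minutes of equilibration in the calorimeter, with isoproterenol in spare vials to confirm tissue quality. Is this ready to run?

Anyone would ask about dissection order, but alternating the groups takes care of that. I keep returning instead to the hours spent far from working temperature, which we treat as though they leave no trace. Such steps can be selective, because the components of a living system aren't equally tough. I remember that heat-inactivating serum reduces the carrier-bound form of the signalling protein Wnt3a, probably by harming the carrier, while large assemblies persist and seem active. Someone checking only for activity could miss the change.

My quality check has that blind spot. Brown fat from iced BIOPS still reaches its normal output with isoproterenol, but its basal heat can be down by half, even after equilibration. The reason isn't known. I would pass the tissue as healthy while underestimating the very quantity I want, and I can't assume that both diets would suffer equally.

So I'll change the hold before running anything. Each piece goes directly into high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin, already at 37 °C. Five hours is within the six that explants tolerate without detectable rundown. That limit rests on little data, so I'll include tissue cut at the last moment and calculate the held-to-fresh ratio of basal heat per gram, with its confidence interval.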